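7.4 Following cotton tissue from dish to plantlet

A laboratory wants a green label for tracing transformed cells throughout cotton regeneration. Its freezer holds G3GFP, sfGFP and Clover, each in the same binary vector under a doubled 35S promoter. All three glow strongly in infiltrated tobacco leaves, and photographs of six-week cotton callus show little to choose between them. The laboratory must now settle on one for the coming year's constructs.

Compare the proteins after the cells have differentiated, carrying each candidate through regeneration beside sfGFP or Clover. Tobacco shows only that a construct works, and equal brightness in callus can mislead: G3GFP turns pale in somatic embryos, whereas the other two remain strong.

Keep the vector and promoter identical, and raise several independent lines per construct, because insertion site also affects expression. Photograph callus, embryos of matching stage and regenerated organs at fixed settings. At each stage, subtract the empty-vector signal from both candidate and reference, then divide the first by the second.

A ratio that drops after differentiation across lines implicates the variant. Turn to the promoter or tissue if both proteins fade. The doubled 35S promoter can give strong fluorescence in embryos four months after transformation, so it should not be the first suspect.

A laboratory that cannot wait should adopt sfGFP or Clover. This ranking is qualitative and rests on one cultivar, so the first embryos of any other cultivar deserve inspection.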